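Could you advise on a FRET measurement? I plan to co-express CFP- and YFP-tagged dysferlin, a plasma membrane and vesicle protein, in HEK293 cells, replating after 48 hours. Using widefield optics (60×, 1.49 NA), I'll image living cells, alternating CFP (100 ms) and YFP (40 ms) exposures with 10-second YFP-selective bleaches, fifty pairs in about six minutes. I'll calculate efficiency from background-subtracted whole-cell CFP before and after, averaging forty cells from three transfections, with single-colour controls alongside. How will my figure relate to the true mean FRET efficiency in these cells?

The calculation, E = 1 − CFP before/CFP after, requires that YFP be removed and that little else change the donor signal.

Vesicles moving at roughly 0.1–1 µm per second can cross the sub-micrometre focal depth many times during the run. However, widefield defocus mostly spreads their light without removing it, so a generous whole-cell region retains most of it. Hundreds of vesicles moving independently also average out. Shifting the efficiency by several points would require a comparable percentage change in whole-cell brightness, in the same direction across forty cells. Motion should therefore add only scatter.

The two bleaching rates matter more. CFP receives 50 × 0.1 = 5 seconds of excitation and absorbs very little of the YFP-selective light, whereas YFP receives several hundred seconds. Fifty full bleaches would take over eight minutes, so six minutes implies about 35, but either should suffice. With a rough YFP bleaching time constant of 60–100 seconds, 360 seconds leaves under 3%, lowering a true efficiency of 0.20 by less than 0.01. A plausible CFP loss of 1–2% would lower it by another 0.01–0.02. The YFP trace and donor-only cells measure these effects directly, while acceptor-only cells reveal any cyan photoproduct.

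The figure should therefore approximate the true mean efficiency, probably within a couple of percentage points and slightly low before correction. The final CFP value should be divided by the fraction remaining in donor-only cells, and extrapolated to zero YFP if necessary. This mean includes unpaired donors, so it will be lower than the efficiency within an individual CFP–YFP complex.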